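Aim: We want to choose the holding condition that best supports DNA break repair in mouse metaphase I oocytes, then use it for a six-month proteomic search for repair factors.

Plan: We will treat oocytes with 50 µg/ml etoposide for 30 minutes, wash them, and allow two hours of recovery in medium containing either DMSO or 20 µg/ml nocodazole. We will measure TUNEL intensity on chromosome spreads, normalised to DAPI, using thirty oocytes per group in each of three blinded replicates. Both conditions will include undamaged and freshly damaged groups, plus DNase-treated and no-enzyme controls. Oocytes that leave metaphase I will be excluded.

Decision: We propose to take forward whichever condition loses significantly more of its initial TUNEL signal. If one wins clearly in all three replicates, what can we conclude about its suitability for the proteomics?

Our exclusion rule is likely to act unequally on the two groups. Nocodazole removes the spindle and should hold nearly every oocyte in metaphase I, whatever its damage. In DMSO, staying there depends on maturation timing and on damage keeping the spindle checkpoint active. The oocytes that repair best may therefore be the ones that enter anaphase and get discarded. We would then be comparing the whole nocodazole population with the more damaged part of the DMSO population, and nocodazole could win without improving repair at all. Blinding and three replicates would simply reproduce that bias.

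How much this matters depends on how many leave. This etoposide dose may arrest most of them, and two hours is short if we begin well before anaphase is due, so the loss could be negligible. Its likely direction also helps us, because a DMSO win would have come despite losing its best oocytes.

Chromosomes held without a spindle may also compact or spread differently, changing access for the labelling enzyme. Would any of our controls notice? DNase makes so many fresh ends that a spread could label brightly while its original breaks remained hidden. If the structural change needs both damage and time without a spindle, the undamaged and freshly damaged groups would look normal too. Only the recovered nocodazole group would lose signal, and dividing by DAPI would not restore it. Our rule could then select the condition that conceals breaks, even if it repairs them less well.

We therefore cannot choose a condition from TUNEL alone, however consistent the win. We should run a neutral comet assay on undamaged, freshly damaged and recovered oocytes in both media, since lysing the cells removes the need for an enzyme to enter packed chromatin. Counting exclusions in each group will settle whether selective loss matters. If nocodazole gives low TUNEL but persistent tails, we will read that as undetected damage. The six months of proteomics should go to the condition in which the tails shrink most toward the undamaged level.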